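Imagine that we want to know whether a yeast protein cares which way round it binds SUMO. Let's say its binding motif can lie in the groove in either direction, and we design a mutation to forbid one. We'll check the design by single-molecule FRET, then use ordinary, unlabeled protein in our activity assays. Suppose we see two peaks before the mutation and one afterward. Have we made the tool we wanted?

Think about where those peaks come from. Every count is a burst of light from a complex wearing two dyes. The protein we actually intend to use never enters the histogram.

Can that matter? In a dockerin–cohesin pair from Ruminococcus champanellensis, it does. A label right at the terminus disfavors one orientation in a mutant. You see no peak for it, yet pull on the dye-free mutant and that orientation is the majority. And the labeled wild type? It still has two peaks. Whether SUMO complexes behave this way is unsettled, so we have to check ours.

Start by finding one readout that needs no dye. NMR is a candidate, provided you can show that it picks up both directions in wild type. Now, and this is the step to remember, measure the mutant itself twice, once labeled and once bare. Keep the buffer and binding time close to those of your activity assay. Because the technique stays the same, a difference points to the label. We call it a knockout only when the bare mutant has lost the forbidden direction.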